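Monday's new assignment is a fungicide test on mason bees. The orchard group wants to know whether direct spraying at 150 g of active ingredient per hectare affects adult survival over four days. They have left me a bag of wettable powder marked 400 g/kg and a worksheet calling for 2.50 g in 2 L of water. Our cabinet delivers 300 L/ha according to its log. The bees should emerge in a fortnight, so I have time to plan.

The worksheet's arithmetic is right, but it all hangs on that printed 400. A pack can run something like a quarter low or a third or more high, which could easily outweigh the cabinet's variation. Nothing in my weighing or calibration would warn me. With a weak bag I might declare a rate harmless without ever applying it, and with a strong one I might blame the substance unfairly. Those rough limits rest on little evidence, so only testing this bag will tell me where it stands.

First, and most importantly, I will send three representative portions for validated chromatography against a certified standard. I want acceptable recovery, agreeing replicates and a rerun of any odd result.

Second, I will redo the worksheet. Grams of powder equal 1000 × rate (g/ha) × volume (L) ÷ [deposit (L/ha) × measured content (g/kg)]. For my batch that reduces to 1000 divided by the content. Should it come back as 320 g/kg, I would need about 3.13 g.

Third, I will draw a sample of each stirred suspension as it goes into the cabinet and get that analysed too. If it is off, I will look for settling, breakdown, a mixing slip or an assay fault.

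Fourth, I will spray preweighed discs at the start, middle and end, reweighing before they dry. I expect 3 µL/cm², which is 300 L/ha.

Fifth, I will multiply the analysed concentration in g/L by the measured deposit in L/ha. That is the rate I report, and it has to reach 150 g/ha before I reassure anyone.

If the chemists are booked up, I will freeze aliquots beside spiked stability controls and correct the rates afterwards. If they cannot help at all, I will ask for this lot's certificate of analysis, mark my rates as nominal and include a higher treatment to cover a shortfall.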